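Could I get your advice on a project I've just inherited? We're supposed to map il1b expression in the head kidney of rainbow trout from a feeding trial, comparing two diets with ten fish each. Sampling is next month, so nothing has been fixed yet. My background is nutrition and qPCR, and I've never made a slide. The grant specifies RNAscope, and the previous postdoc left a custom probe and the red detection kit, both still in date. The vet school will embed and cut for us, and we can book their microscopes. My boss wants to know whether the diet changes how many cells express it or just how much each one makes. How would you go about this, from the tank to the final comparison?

Measure both percent positive cells and dots per positive cell, counting about 2,000 cells per fish blind in QuPath. Compare diets with tank as the experimental unit.

Now, confirm which il1b paralog your probe targets, order trout positive control and dapB probes, and borrow a hybridization oven. Practice on spare fish, ideally including immune-stimulated tissue, since resting expression is low.

At sampling, immediately fix 3 mm slices in 10% neutral buffered formalin for 24 hours, saving tissue for qPCR. Request 5 µm sections on Superfrost Plus. Follow the manual, piloting 15 versus 30 minutes of protease, and avoid alcohol after color development.

Dense, hematoxylin-stained nuclei and melanin may hide red dots, making weak expressers look negative. The red product glows in the Cy3 channel, so book a fluorescence microscope and score practice fields both ways. If brightfield misses cells, count in fluorescence with DAPI and aqueous mountant. Red blood cells autofluoresce, so set thresholds from dapB.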